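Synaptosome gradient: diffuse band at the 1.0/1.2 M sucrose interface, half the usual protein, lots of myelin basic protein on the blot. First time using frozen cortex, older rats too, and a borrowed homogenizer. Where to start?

Start with the frozen tissue, since freezing ruptures terminals, lowering yield and smearing the band. Older rats add myelin, and the homogenizer could worsen both problems.

1. Run fresh and frozen cortex side by side, age matched, with the same homogenizer. If both are poor, suspect the homogenizer or myelin overload.
2. Use a glass-Teflon homogenizer, 10 to 12 strokes at about 800 rpm, in ten volumes of cold 0.32 M sucrose.
3. Wash the P2, halve the gradient load, and include a 0.8 M layer to catch myelin.
4. Blot every fraction for synaptophysin and myelin basic protein. Heavy synaptophysin loss into P1 suggests incomplete homogenization.

If myelin persists, try a Percoll gradient. If you must freeze tissue, freeze it slowly in 0.32 M sucrose and thaw it quickly.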